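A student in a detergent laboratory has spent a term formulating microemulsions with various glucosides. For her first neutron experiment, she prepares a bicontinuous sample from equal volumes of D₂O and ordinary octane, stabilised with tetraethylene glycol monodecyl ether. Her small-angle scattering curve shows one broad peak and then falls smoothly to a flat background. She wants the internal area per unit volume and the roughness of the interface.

Question 1. When does a diffuse-interface Porod fit mislead, and is this such a case?

Answer. Bulky hydrogenous sugar headgroups can add high-q scattering, probably by forming a third level of scattering length density. Roughness then comes out too low and area too high. Her measured sample contains only an ethoxylate surfactant, so the usual single blurred step is appropriate.

Question 2. How does she obtain the two quantities?

Answer. She subtracts the incoherent background and fits the tail to I = Kq⁻⁴exp(−q²t²), where t is the roughness. She confirms that q⁴exp(q²t²)I is flat there. She then integrates Q = ∫q²I dq, extrapolating beyond the measured range, and calculates S/V = πφ(1−φ)K/Q. The oil fraction φ of the oil-plus-water volume is 0.5.

Question 3. What should she report?

Answer. With a clean plateau, she reports S/V and t with their ordinary uncertainties. A roughness around 4–5 Å would be typical. Her earlier work with glucosides has no bearing on this curve and gives her no reason to withhold either value.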